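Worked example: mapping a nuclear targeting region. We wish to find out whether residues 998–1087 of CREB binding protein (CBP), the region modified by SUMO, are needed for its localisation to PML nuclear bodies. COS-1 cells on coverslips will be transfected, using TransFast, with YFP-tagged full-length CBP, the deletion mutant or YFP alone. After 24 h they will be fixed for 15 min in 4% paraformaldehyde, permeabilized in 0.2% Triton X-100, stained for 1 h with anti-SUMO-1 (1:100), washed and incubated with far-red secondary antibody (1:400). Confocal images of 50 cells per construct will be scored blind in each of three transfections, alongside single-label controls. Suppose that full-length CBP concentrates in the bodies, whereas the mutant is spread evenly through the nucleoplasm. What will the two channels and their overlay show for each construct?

With YFP displayed in green and the far-red signal in red, full-length CBP will give bright green nuclear dots over a fainter nucleoplasm. The SUMO-1 channel will show dots at the same positions, which will appear yellow in the overlay. The mutant will give an even green nucleoplasm, usually sparing the nucleoli. Its SUMO-1 channel will still show dots, which will stand out as red or orange spots on green. YFP alone will fill both nucleus and cytoplasm, again with no enrichment at the red dots.

The SUMO-1 dots persist in every case because PML and other residents of the bodies are themselves heavily sumoylated, whichever construct is present. Some diffuse nuclear and nuclear rim staining is also expected.

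Could fixation have created the green pattern? It would have to drive full-length CBP into SUMO-1-positive bodies while sparing a nearly identical protein treated in the same way, or selectively erase the mutant's dots. Paraformaldehyde crosslinks proteins largely in place before the detergent is added, and the antibodies arrive after that, so neither is a likely explanation for such a clear difference. The YFP-only cells show that the tag does not collect in the bodies, and the single-label controls check that the overlap is not bleed-through.

We conclude that residues 998–1087 are needed to concentrate CBP in PML bodies under these conditions, but are dispensable for its entry into the nucleus.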